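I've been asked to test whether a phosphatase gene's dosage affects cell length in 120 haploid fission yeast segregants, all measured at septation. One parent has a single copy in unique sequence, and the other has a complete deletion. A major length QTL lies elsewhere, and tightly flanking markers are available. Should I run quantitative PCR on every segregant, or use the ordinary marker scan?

Cell-cycle stage won't confound length, since every cell is measured at the same point. I would, though, be inferring dose from ancestry. That fails when a tandem array changes size between unchanged flanks, which can conceal a dosage effect in a malaria parasite cross. There I would count copies in every offspring and test them within each major-QTL genotype.

But that failure needs repeated units to lose or gain, and neither parent here has any. A segregant receives either the lone gene or the deletion, and the flanks tell me which. I'll use the marker scan, with the major QTL in the model, and read the haplotype contrast as one copy against none.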